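One amino acid follows the phosphoserine at the tip of a certain channel's tail. Delete it, and binding to the partner protein 14-3-3 seems to vanish in cells. Yet the shortened tail, synthesised with its phosphate attached, binds only moderately more weakly. The deletion also hinders phosphorylation, and cells show you both defects together.

Now take the fly receptor Robo3. A domain swap meant to stop its cleavage fails to do so in cultured cells, for unknown reasons, but does cost it a partner that raises its surface level. Weak signalling could then be blamed on cleavage. In both cases, we name a mutant for what we meant to remove and overlook what else went.

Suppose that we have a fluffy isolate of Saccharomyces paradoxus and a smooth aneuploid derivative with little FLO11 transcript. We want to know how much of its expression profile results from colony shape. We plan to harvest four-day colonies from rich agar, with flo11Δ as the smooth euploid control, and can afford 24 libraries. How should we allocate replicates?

Before dividing by three, notice that one deletion is standing in for one lost property. Whatever else it disturbs will recur in every replicate. Colony structure is our intended target, as affinity and cleavage were, and gene regulation is the possible second casualty.

In S. cerevisiae, colonies can lose their structure with very little change in expression. Deleting FLO11, though, alters many genes, including its own regulators, probably through feedback, and mimics aneuploids that repress it. If that holds in our species, which is only a suspicion, eight replicates apiece would give us a very precise overestimate of what shape does.

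So settle the strains first. Make cis3Δ, which removes a cell wall protein, and check that it is smooth and retains most of its FLO11 expression. If it stays fluffy, try other structural genes. Then give six libraries to each of four genotypes, splitting each deletion between two independent isolates. Estimate the shape effect from the quietest smooth mutant, and do not count changes shared only with flo11Δ towards it.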